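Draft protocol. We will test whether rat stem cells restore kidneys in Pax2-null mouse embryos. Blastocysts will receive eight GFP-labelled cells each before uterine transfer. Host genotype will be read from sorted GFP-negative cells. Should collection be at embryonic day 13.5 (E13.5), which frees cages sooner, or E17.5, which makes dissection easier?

Comments. Donor DNA might confuse genotyping, but sorting takes care of that. My concern is the extra wait, because an early difference can be erased while an experiment runs on. Natural killer cells in mixed blood cultures release fewer granules after three days of low oxygen, yet match controls after a week.

Here, death could erase the difference. In Osr1-null hosts, rescue demands about 30–40% rat cells in the tail, which reportedly limits survival to E14.5. The Pax2 threshold is unknown, but I suspect E17.5 would show only failures. Revise as follows.

1. Collect at E13.5, recording viability and genotype.
2. Plot kidney number against tail chimerism measured by flow cytometry. A negative is inconclusive if no null reaches 30–40%.
3. Test differentiation after five to seven days on filters in DMEM with 10% serum.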